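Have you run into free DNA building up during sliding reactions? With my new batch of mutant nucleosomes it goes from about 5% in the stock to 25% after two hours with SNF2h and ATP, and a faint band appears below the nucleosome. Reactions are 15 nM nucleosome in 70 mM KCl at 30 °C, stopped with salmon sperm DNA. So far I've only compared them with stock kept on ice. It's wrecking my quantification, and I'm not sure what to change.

This is a familiar problem with destabilizing histone mutants. Most likely yours are falling apart during two hours warm and dilute, and the faint band is hexasome. Less likely, remodeling itself disrupts them, or the salmon sperm DNA strips histones after the stop.

Stock on ice can't separate these, so incubate nucleosomes for two hours in buffer alone, with SNF2h but no ATP, and with both. Add stock with and without stop mix, and run wild type alongside.

If buffer alone does it, use low-binding tubes, 0.1 mg/mL BSA and 0.02% NP-40, and try 50 to 100 nM nucleosomes, 50 mM KCl and 25 °C, scaling up the enzyme to match. If the stop is responsible, titrate the DNA down, quench with excess ADP or EDTA, and load promptly from ice. Loss that needs ATP suggests remodeling-driven disassembly, and the lower band could then be an off-end nucleosome, so shorten the reaction. Loss with SNF2h alone calls for less enzyme or another prep.

If only this batch misbehaves, check histone stoichiometry by SDS-PAGE and reassemble, with a little extra dimer if it's short. Meanwhile, score sliding as a fraction of intact nucleosomes and report free DNA separately. Rely on early time points, since selective loss of one position would bias that fraction.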